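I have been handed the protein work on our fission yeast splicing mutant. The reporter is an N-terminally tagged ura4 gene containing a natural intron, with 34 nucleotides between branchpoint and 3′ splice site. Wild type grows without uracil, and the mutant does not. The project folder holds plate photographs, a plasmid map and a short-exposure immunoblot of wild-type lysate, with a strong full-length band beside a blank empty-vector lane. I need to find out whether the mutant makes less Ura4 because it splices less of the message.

The natural first move is to blot the same transformants that went on the plates. Is there any reason not to?

That choice goes wrong when a reporter separates strains by barely working at all. Cells can grow on less enzyme than an antibody detects, so wild type forms colonies while both lanes look empty. I would then need a series of branchpoint spacings, with a weak construct for plates and an intermediate one for blots.

But the folder already shows strong full-length protein from this reporter in wild type. There is plenty of signal to lose. The long spacing does not override that measurement, so I will keep the construct and proceed.

1. I will grow three independent transformants of each strain to mid-log phase, maintaining selection for the plasmid's backbone marker and supplying uracil so that the mutant can grow.
2. I will split each harvest for protein and RNA, and process an empty-vector culture and an efficiently spliced control alongside.
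3. I will load equal total protein, probe for the tag and quantify full-length Ura4 against a total-protein stain, using unsaturated exposures. I will also look for truncated protein from intron-retaining RNA.
4. I will treat the RNA with DNase and run RT–PCR across the intron, including reactions without reverse transcriptase, because leftover plasmid would resemble unspliced message.
5. I will compare the strains for both protein abundance and the balance of spliced to unspliced RNA, and present those comparisons beside the plates.

Less full-length protein together with a shift toward intron retention would support a splicing defect. Less protein with unchanged splicing would send me toward expression or stability instead. The plasmid we already have can address both possibilities, so I can start the cultures today.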